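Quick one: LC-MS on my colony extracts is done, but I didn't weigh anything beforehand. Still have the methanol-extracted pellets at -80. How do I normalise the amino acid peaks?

Normalise to total protein in the pellets. Methanol precipitates most of the protein, so what you've saved is a good measure of the biomass extracted, and usually better than weighing something as small as a colony.

Spin the tubes cold, remove any remaining methanol and air dry briefly, since fully dried pellets are hard to dissolve. Resuspend each in the same volume of 0.1 M NaOH with 1% SDS, starting with 100 to 200 µL for a colony a few millimetres across. Heat at 95 °C for 10 minutes, vortex and spin down the debris. Run a BCA assay in duplicate at two dilutions, with BSA standards in the same buffer and heated alongside. Avoid Bradford, because SDS interferes. Try a spare or low-priority pellet first, as incomplete dissolution is the main source of error, and switch to micro BCA if the signal is too low.

Divide each peak area by its internal standard, if you included one, and then by the total micrograms of protein in that pellet. Correct for any differences in extraction volume, fraction dried down or reconstitution volume. With calibration curves you can report nmol per mg protein. Without them, compare each amino acid across samples, but not against other amino acids, because they ionise differently.

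If the protein is unmeasurable, use median or probabilistic quotient normalisation across all the well detected features in the run, after removing those present in blanks. This also makes a good cross-check, although it assumes that most metabolites are unchanged. Avoid dividing by the summed amino acid signal, since a few large peaks such as glutamate can dominate it and a real overall shift would disappear.

Finally, plot overall signal against protein. They should rise together within each group. A plateau suggests ion suppression or detector saturation, which normalisation won't fix, so dilute and reinject those extracts.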